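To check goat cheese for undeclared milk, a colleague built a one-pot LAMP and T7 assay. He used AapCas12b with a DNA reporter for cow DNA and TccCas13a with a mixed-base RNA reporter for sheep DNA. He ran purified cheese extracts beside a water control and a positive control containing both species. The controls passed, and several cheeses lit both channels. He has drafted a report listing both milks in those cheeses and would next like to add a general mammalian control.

Hold the sheep calls until cow DNA has been run alone. Activated AapCas12b can cut the mixed-base reporter, so cow milk could explain both colors. Neither control would show this, since water activates nothing and the mixed positive should light both channels anyway. Some labs use this pair without trouble, so find out what happens here.

Put abundant cow target into the full mix and look for a sheep signal. Alongside it, challenge each reporter with each activated enzyme at assay temperature, with matching target-free tubes. About 100 nM Cas12b and guide, plentiful target and 1 µM reporter in amplification buffer will do. If nothing crosses over, TccCas13a can go on reporting sheep.

If cow lights the RNA channel, move sheep to HheCas13a with poly(U), a reporter that AapCas12b spares, and read cow with poly(T) DNA. HheCas13a may give no useful one-pot signal, so screen primers and guides and demonstrate that it works first.

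TccCas13a and its mixed-base reporter would then be fit only for the mammalian control. Cow DNA would light that channel regardless, which is acceptable because it proves that amplifiable mammalian DNA is present. Treat an extract with no signal anywhere as invalid. TccCas13a also cuts poly(U) a little, and using less poly(U) reduces the leak.

Try the assembled assay for an hour at 56 °C with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, and 1 µM poly(U) and 2 µM mixed-base reporter where included. Run water, each template singly and all combinations. Subtract water and scale each channel to its largest corrected value. Retest the cheeses only when abundant cow DNA leaves sheep at baseline. Stray sheep signal that needs activated Cas12b but no Cas13a means the reporter must change.

The three-color layout has little evidence behind it. Recheck reporters with any new buffer, temperature or Cas12, and validate crude lysates and traces of sheep in mostly cow DNA separately.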